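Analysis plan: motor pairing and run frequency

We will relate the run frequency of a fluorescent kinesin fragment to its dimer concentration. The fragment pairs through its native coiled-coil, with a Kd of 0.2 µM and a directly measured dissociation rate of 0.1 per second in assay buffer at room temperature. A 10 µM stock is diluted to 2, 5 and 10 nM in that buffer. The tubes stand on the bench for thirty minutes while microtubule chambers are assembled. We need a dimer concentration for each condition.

A hasty equilibrium estimate would understate dimer numbers if samples were imaged before pairs from the concentrated stock had separated. That is a concern when loading immediately follows dilution and the off-rate is slow or unknown.

Here the excess decays approximately as exp(−k_off·t), with a measured lifetime of ten seconds. Thirty minutes is 180 lifetimes, so no meaningful excess remains. We will use the ordinary equilibrium calculation without a carryover correction.

For each total chain concentration C, we will calculate free monomer as M = (Kd/4)(√(1 + 8C/Kd) − 1) and dimer concentration as D = (C − M)/2. The three conditions correspond to approximately 0.02, 0.11 and 0.42 nM dimer.

We will count runs per micrometre of microtubule per minute in unbleached fields, applying identical detection criteria throughout. Run frequency will be plotted against D, with uncertainty estimated across independently prepared dilutions. A proportional relationship would be consistent with dimers producing the runs. We will report D as total dimer, since the calculation does not establish how many are active.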